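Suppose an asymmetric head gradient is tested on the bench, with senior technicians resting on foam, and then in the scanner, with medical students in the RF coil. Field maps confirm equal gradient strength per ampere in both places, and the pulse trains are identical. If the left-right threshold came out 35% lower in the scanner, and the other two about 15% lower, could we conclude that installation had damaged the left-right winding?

A changed field output is the natural fear, but the matching field maps set it aside.

The comparison alters the subjects and their placement along with the installation. A shared change can look like a fault in one component when that component simply responds to it most strongly.

Younger heads, probably inserted more deeply, would lower the left-right threshold preferentially. Diagnosing damage could prompt a needless repair and leave an inflated bench limit in force.

A sound coil can show this pattern. Its face-stimulating axis can transfer much worse than the others, and its threshold rises steeply with age and footward position, although their shares in any gap remain uncertain. Measure it in the scanner in 20–30 people across the intended ages, with glabella offsets read from localizers, at deepest insertion and 2 and 4 cm footward. Compare the datasets at matched age, then divide the remaining gap by the position slope. At 20 mT/m per centimeter, a 30 mT/m gap would need only 1.5 cm of displacement. Base the limits on the scanner measurements at full depth.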